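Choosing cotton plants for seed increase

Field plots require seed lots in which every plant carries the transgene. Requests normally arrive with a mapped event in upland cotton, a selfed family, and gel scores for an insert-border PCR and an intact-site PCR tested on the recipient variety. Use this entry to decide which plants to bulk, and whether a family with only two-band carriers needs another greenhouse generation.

1. Hold all two-band plants. Once both target copies are interrupted, intact-site primers may amplify the other subgenome, disguising true-breeding plants. Testing the recipient variety misses this because its intact target outcompetes the homeolog.
2. Sequence each candidate's own intact-site product and compare it with the A and D copies. This is the deciding step, since target sequence supports hemizygosity and homeolog sequence alone suggests homozygosity. Omit it only if the locus has no close copies or a confirmed homozygote gives no band under identical conditions.
3. Replace off-target primers, adding 3' mismatches to the homeolog. The band should vanish from suspected homozygotes and persist in hemizygous siblings, showing that the assay now discriminates.
4. Set the event aside if twelve or more carriers all give target sequence. Normal segregation produces this less than 1% of the time, so the insertion may be abnormal.
5. Before bulking, run the border PCR on about 16 unselected selfed offspring and require all to be positive. This catches 99% of normal hemizygotes. Resistance is unreliable because other inserts can confer it.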